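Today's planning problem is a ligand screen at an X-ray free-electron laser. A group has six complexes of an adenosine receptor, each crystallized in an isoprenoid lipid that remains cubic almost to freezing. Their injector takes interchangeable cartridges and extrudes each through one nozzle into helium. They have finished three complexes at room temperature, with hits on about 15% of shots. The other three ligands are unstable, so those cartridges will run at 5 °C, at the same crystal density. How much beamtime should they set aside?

You probably want to copy the warm schedule, since the nozzle and crystal density are unchanged. But hits depend on how much material the beam crosses. Warm cubic phase breaks off regularly under the pulses. Cooling can stiffen it, so that it comes out wider and piles into lumps. That longer path can roughly double the hit rate. More shots catch several crystals, so a smaller share of hits will index, yet you finish sooner.

Here is how to plan for that. First, confirm that the actual mixture stays cubic at 5 °C. Monoolein can crystallize below about 17 °C, and crystallization would void this argument.

Second, and this matters most, film the interaction point with the X-rays on. A bench test misses the lumps that the pulses produce. Average dozens of diameters at each temperature, and call cold divided by warm r.

Third, for randomly scattered crystals, turn the warm hit fraction H into crystals per shot, λ = −ln(1 − H). The cold prediction is 1 − exp(−rλ). If r were 2, our 15% would become 28%. This is rough and may run low, so correct it with a short pilot.

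Fourth, put the cold H into −(1 − H)ln(1 − H)/H to get the share of hits holding one crystal. If indexing falls far below that, look for false hits or damage.

Fifth, schedule by indexed frames per collected frame. Single-crystal yield peaks near 63% hits, so try multi-lattice indexing before diluting.

Finally, inspect unindexed hits for overlaps and compare merging statistics on equal numbers of patterns. A diffuse 4.6 Å band shows fluid chains, without proving cubic order, while sharp wide-angle rings mean crystalline lipid or ice.

The evidence for this effect is thin, with stiffening and overlaps largely inferred, so measure it on your own injector. Remeasure for other media, vacuum or different pulses, and at synchrotrons, whose beams do not blast the stream apart.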